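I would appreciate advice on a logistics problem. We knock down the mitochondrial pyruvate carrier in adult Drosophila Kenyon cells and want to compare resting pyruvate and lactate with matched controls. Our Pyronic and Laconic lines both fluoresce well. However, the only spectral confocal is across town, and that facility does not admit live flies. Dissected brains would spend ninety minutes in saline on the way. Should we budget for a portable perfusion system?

You probably do not need one. Ninety minutes in saline could change the metabolites you care about, whereas briefly fixed brains can still show genotype differences with both sensors.

1. At one time of day, dissect in PBS, keeping handling short and equal.
2. Give every brain 40 minutes in ice-cold 4% paraformaldehyde. Rinse, mount in one medium, and transport the slides cold and dark.
3. Include Laconic brains bathed beforehand in 40 mM lactate or PBS alone. Slide lifetime has not been established, so these must make the same journey. Lactate should lower the ratio.
4. Image native fluorescence with excitation near 458 nm, and unmix the background.
5. Compare acceptor/donor ratios lobe by lobe, counting each brain once. A lower Pyronic ratio means more pyruvate, and a lower Laconic ratio means more lactate.

Your knockdown might move both sensors the same way, which a shared artifact could also do. Add Ldh knockdown as a benchmark, since it should raise the Laconic ratio and lower the Pyronic ratio in γ lobes. Report directions only, because fixation may shrink the response.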